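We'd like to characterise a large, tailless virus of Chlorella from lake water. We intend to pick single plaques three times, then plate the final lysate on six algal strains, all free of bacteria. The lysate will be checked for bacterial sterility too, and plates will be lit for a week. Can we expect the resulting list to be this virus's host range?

Bacteria that kill algae are the obvious concern, but your cultures and lysate will be free of them.

However, you are using a sample's history as evidence of its composition. If two replicating agents come through an isolation together, the sample succeeds wherever either can. Any alga infected only by a companion would wrongly join your virus's list.

With bacteriophages, three plaque purifications can leave two unrelated phages in a stock. I can only suspect the same of algal viruses, but call the result the lysate's range for now. Assemble its reads de novo, inspecting every well-covered contig and looking for mixed bases, and examine particle sizes by electron microscopy. For tailed phages, tape measure gene lengths help to match genomes to particles, but that won't work without tails. Similar capsids could also conceal a mixture, so lean on the sequence, and identify plaques from each susceptible alga by genome-specific PCR, with uninfected lawn as a control.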